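A method that recognises one form of a molecule may report its other forms as missing.

Consider searching mass spectra for peptides crosslinked to RNA. You tell the software which RNA remnants to expect, and the digestion chemistry suggests one phosphate per nucleotide. Yet the commonest remnant can carry two, possibly through breakdown of longer pieces, so your largest class goes unlisted.

Or take antithrombin, used to detect a particular sulfate modification on cell-surface sugar chains. Delete an enzyme that adds it, and binding can vanish while most of the modification remains, because antithrombin sees only certain arrangements. In both cases, the detector answers a narrower question than we asked.

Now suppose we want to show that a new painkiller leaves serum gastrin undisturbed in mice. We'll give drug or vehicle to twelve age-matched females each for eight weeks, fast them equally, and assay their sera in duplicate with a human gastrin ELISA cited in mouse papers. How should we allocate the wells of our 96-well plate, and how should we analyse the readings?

The layout must allow for a detector built around one target and aimed at its relative. The antibody is our search list, or our antithrombin, and mouse gastrin is the form it may overlook. A real rise would be flattened, and we'd wrongly clear the drug. We can't simply add the missing form to a list, though, and we don't know that recognition is at fault. Sensitivity and serum background are also candidates.

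What we do know is that at least one human ELISA published for mice can miss established hypergastrinaemia. So give 48 wells to the study, 16 to standards and blanks, 16 to spikes and dilutions, and 16 to four known high-gastrin mice and four matched normals. Dilute some high serum into the normal range, too. Analyse the controls first, as a fold change with a Welch interval on the log scale. If they separate by roughly the expected amount, analyse the drug groups likewise. Otherwise, call the plate uninformative and take reserved aliquots to a mouse-validated radioimmunoassay.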